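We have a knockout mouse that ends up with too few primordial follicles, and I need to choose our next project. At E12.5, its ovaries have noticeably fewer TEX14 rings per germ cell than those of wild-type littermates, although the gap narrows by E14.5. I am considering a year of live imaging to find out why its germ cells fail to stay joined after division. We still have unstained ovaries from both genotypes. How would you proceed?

Most people would count more TEX14 rings to firm up the difference, but that cannot distinguish missing bridges from slow maturation. Even in wild type, TEX14 has reached only about half of bridges at E12.5, compared with around 90% at E14.5. A modest delay in your knockout could create the whole pattern.

Before committing, stain both genotypes at both ages for RacGAP, TEX14, germ cells and membranes. Take optical sections no more than 0.5 µm apart. Switch off the TEX14 display and mark each RacGAP ring or bar that links two germ cells, checking in three dimensions to reject midbody remnants. Then reveal TEX14 and accept even patchy labeling as positive.

For every ovary, calculate bridges per germ cell and the fraction of bridges bearing TEX14. Use littermates as the reference, since the proportions I gave are only rough.

If bridge numbers match but the labeled fraction is lower, pursue TEX14 recruitment. If RacGAP bridges are also scarce, pursue bridge formation or loss, after checking by membrane staining or electron microscopy whether the cells remain joined through other openings.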